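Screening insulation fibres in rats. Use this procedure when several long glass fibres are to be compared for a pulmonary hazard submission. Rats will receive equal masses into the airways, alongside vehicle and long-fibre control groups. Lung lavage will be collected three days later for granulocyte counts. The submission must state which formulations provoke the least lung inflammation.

1. Reserve one unwashed lung from each rat and fix it. Lavage recovers only free airspace cells and cannot reveal thickening or infiltrates around bronchioles and vessels. In mice at one day, long amosite can yield fewer granulocytes than equal masses of long silver nanowires despite worse lesions. Glass in rats may or may not mislead similarly.
2. Lavage the opposite lung and record fluid recovery, so that each count has matching tissue from the same time.
3. Score the unwashed sections blind, in well-replicated groups, to keep expectation and animal scatter from deciding the order.
4. Stain both lungs for neutrophils, to see what washing leaves behind.
5. State fibre number as well as mass, because equal masses can contain very different numbers.
6. Compare the rankings before ordering further animals. Agreement means lavage is enough for this series. With disagreement, a reasonable opening attempt is to present each ranking separately and leave conflicting pairs unplaced.
7. Describe a formulation as mild in the submission only after its sections support the low count.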